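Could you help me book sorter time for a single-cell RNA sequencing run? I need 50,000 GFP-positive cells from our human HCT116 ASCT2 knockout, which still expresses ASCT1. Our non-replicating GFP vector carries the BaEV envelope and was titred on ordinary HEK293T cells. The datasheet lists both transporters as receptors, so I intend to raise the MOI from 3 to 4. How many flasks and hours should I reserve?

Hold the booking until you have measured transduction in this clone. Your titre mostly reflects entry through ASCT2. Human ASCT1 supports BaEV-driven fusion well but admits vector so poorly that effective titre can fall a thousandfold, which one extra MOI unit cannot repair.

If GFP is simply a label, switch to a VSV-G vector and titre that on the knockout. Otherwise, proceed as follows.

1. Test several doses on your clone, parental cells and, if available, an ASCT1/ASCT2 double knockout, treating them identically.
2. Acquire enough events for about 100 positives, and subtract background to obtain the positive fraction f.
3. Calculate the cells to sort as 50,000/(f × recovery).

Supposing f is 0.001 and recovery is half, you must sort 100 million cells. At 5,000 events per second, that takes nearly six hours. If this is unaffordable, sort a few and expand them, then recheck both transporters, because rare positives may be atypical.

The size of the penalty rests on limited HEK293T evidence, so base the booking on your pilot.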